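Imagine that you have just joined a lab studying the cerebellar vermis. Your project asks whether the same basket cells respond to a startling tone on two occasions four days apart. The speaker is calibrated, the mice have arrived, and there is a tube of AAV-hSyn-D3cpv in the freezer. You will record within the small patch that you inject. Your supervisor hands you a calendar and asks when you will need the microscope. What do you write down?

Many of you said three weeks after surgery. By then, you may have nothing left to record. These neurons light up by day 3 or 4, and may be usable only until around day 6. Then their axons bead and they die. Mannitol, given intraperitoneally as a 15% solution at 30 mL/kg, 15 minutes before the virus, buys you until roughly day 12.

So write the last day down first. Leave a margin and call it day 10 with mannitol, or day 5 without. Now subtract the spacing multiplied by one less than the number of sessions. With mannitol, ten minus four means starting by day 6, so book days 5 and 9. Without it, you would have to start on day 1, which is too early. Do your handling before surgery, allow three days of recovery, and practice head fixation on days 3–4.

These numbers have only modest support, so test your own virus. From day 3, image the same cells every two or three days, and set your finish two or three days before any beading, swelling or disappearance.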